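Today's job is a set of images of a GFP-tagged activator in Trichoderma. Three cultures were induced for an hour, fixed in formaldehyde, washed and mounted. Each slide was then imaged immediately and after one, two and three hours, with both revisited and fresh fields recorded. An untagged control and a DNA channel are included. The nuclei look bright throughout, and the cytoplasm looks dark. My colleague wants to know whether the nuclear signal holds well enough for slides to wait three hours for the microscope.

A hasty answer would pool all the fields and mistake bleaching from repeated exposure for fading caused by waiting. I need to keep the fresh fields separate, because they represent a slide that has sat in the queue.

Does the steady signal hide anything else? In a living culture, a transcription factor can be degraded while its GFP remains bright, apparently still inside the nucleus. If I were claiming that the factor persisted through three hours of growth, I would need time-matched Western blots separating the fusion from free GFP.

These hyphae, though, were fixed before the clock started. There is no ongoing cellular turnover across this series, and the question concerns how well the fluorescence keeps on a slide. Intensity is the right measurement, so I will proceed normally.

1. I will check that acquisition settings match and that no nuclei are saturated. Clipped pixels could conceal fading.
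2. I will draw nuclear masks from the DNA channel, applying the same focus and size criteria to every image.
3. I will measure mean green intensity within the masks and subtract the corresponding value from the untagged control at each waiting time.
4. I will take the median across fresh fields for each slide and calculate retention as the corrected intensity at that time divided by the corrected intensity just after mounting.
5. I will plot retention for each of the three cultures. The revisited fields will go on a separate curve to show any extra loss from illumination.
6. I will agree on an acceptable change with my colleague, based on the smallest difference the later experiments must detect, and compare the three-hour values and their uncertainty with it.

If retention is within that tolerance, I will say the slides can wait three hours under these storage conditions. Otherwise, I will recommend the longest tested delay that passes. The existing images are enough for this decision.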